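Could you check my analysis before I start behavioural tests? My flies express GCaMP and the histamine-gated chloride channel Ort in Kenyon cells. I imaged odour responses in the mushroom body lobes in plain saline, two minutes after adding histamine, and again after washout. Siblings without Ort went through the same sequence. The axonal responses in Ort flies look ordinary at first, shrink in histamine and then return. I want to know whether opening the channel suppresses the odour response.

Most people would first compare axonal ΔF/F before and during histamine, and that is the right analysis here.

Axonal calcium becomes a doubtful guide when a channel has been altering activity for days. Terminal responses can then return to normal, probably through local compensation, while the cells barely fire. Such experiments need spike counts against injected current, or failing that, cell-body imaging. Your channel needs histamine to open, and you measured two minutes after adding it, so that slow adjustment has had no time to develop.

Draw one region per lobe and keep it for all three conditions. Correct for movement, subtract background, and calculate (F − F₀)/F₀ using each trial's pre-odour fluorescence as F₀. Average over a fixed odour window and across repeats. Take the histamine-minus-saline difference for each fly, then compare those differences between genotypes to account for any effect of histamine itself. Use washout to check for rundown.

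A reversible drop that is larger in Ort flies supports suppression of the odour response, and you can proceed to behaviour.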